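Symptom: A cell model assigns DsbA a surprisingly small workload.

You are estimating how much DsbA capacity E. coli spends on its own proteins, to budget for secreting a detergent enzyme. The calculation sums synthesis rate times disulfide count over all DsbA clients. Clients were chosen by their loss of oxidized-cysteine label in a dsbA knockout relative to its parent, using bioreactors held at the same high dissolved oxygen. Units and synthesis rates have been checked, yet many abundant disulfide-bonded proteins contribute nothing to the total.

Rebuild the client list before adjusting any parameters. Proteins normally served by DsbA can still end up oxidized in a well-oxygenated knockout. They then drop out of your sum and make spare capacity look too large. A shared oxygen setpoint leaves this bias intact.

Culture parent and knockout in screw-cap tubes, entirely full and closed from light inoculation until harvest, with aerated counterparts in parallel. Sample growing cells directly into cold TCA at 10% final concentration, then repeat the labeling. Standardize against cytoplasmic proteins such as GroEL and EF-Tu, and calculate the parent-to-knockout ratio of label per protein at each oxygen level. Add envelope proteins with conserved cysteine pairs that repeatably score 1.5 or above, and review any that disappear.

Recalculate the workload with both the original and expanded lists, and report both, because low-oxygen dependence does not measure flux through DsbA in your reactor. Keep the reactor's synthesis rates, since closed tubes alter metabolism. How widely the masking occurs is uncertain, so confirm that knockout OmpA is markedly less oxidized in your tubes.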